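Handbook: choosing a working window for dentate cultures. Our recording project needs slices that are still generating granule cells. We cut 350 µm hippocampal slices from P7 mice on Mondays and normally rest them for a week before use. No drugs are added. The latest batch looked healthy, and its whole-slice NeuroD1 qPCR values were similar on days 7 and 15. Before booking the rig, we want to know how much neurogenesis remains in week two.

1. Run DCX, plus Hes5 if RNA permits. Steady NeuroD1 offers no reassurance, because cultured slices can retain that message after losing about nine tenths of their granule cell production, despite its stage specificity in the animal.

2. Freeze baseline pools on cutting day, then collect on days 1, 3, 7 and 15, using four to six slices each. Waiting until the following Monday misses most of the fall.

3. Subtract reference Ct from target Ct to obtain ΔCt, which corrects for input. Percentage remaining is 100 × 2^−(ΔCt − mean day 0 ΔCt).

4. Look for both transcripts to reach about half by Thursday and 20–30% later. Record these as expression values, since neuron production drops further.

5. Check sister slices, because support for these figures is thin and media differ. Start 48-hour BrdU pulses on day 0 or 7, fix 14 days after each pulse ends, and count BrdU/Prox1 cells per dentate area. Drop any marker that misses a falling count.

6. Repeat that check whenever you add drugs, since anti-inflammatories can make readouts disagree.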